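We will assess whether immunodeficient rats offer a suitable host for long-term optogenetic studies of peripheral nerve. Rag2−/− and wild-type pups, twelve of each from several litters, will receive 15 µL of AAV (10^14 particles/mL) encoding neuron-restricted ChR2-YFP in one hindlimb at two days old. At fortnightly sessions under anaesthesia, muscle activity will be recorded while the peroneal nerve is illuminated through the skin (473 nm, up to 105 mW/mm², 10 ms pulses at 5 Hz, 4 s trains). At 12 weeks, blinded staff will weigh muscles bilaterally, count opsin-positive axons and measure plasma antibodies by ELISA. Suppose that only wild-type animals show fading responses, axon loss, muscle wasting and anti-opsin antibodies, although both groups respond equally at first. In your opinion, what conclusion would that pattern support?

Suppose we blamed immunity and were wrong. What else could have destroyed those axons? Our monitoring might have, through heating or overexcitation. But each train delivers only twenty pulses, totalling 0.2 seconds of light, at a firing rate motor neurons readily tolerate, and sessions are a fortnight apart. More decisively, the Rag2−/− rats receive the same light and respond equally at first, yet keep their axons and muscle. Direct light damage or opsin toxicity should affect them too.

We could also be misled if the knockouts simply expressed less opsin and escaped toxicity that way. Their equal early responses and preserved opsin-positive axons make that unlikely, whereas missing mature B and T cells explains the whole pattern.

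We would conclude that adaptive immunity drives the fading responses, with loss of transduced axons and consequent muscle wasting, most likely through recognition of ChR2-YFP. Rag2−/− rats would therefore be a suitable host over the 12 weeks tested. The antibodies show that the opsin was recognised, although they do not tell us whether antibodies or T cells did the damage.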